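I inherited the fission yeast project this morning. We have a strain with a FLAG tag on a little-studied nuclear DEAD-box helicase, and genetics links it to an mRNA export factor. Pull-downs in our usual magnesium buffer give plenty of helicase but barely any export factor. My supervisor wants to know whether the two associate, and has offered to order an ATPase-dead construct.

I'll hold off on that order. A motif II E→Q mutant can grip RNA yet bind partners worse, so it would have to beat wild type first. Our complex may simply be coming apart during ATP turnover, which needs magnesium. I'll lyse and wash the existing strain with 1 mM EDTA replacing magnesium, adding no ATP. That is unproven for this helicase, and nucleotide can either recruit or dislodge partners, so I'll also run 5 mM magnesium acetate with and without AMP-PNP. I'll divide export factor signal by recovered helicase and keep the buffer giving the best enrichment over untagged cells.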